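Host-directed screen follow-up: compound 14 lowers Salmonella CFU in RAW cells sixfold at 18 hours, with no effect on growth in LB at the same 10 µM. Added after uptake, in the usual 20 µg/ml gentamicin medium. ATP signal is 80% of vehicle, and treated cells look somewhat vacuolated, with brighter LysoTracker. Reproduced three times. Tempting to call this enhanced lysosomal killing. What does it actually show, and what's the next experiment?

It shows fewer recoverable bacteria per well, and I'd suspect gentamicin before lysosomal killing. Macrophages take it up by pinocytosis, so over 18 hours even 20 µg/ml can act on intracellular bacteria. Vacuolation with brighter LysoTracker is typical of a lysosomotropic weak base, and disturbed endosomal traffic or pH could increase gentamicin's access to Salmonella or its activity there. The brightness may simply reflect larger compartments.

Next, kill extracellular bacteria with 100 µg/ml gentamicin for an hour, wash thoroughly, and add compound or vehicle in 0, 5 or 20 µg/ml. Plate lysates and supernatants at 2, 8 and 18 hours, counting nuclei in parallel wells. Trust the antibiotic-free arm only until extracellular growth appears.

- If the effect shrinks with less gentamicin, it is probably potentiation. Confirm with a gentamicin-resistant strain.
- If it shrinks when expressed per cell, you are losing host cells. An ATP signal of 80% can hide the death of a heavily infected minority, so check LDH and titrate from 1 to 10 µM.
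- If it survives both checks, test direct activity in acidic, low-magnesium medium such as LPM at pH 5.8, with and without gentamicin, because LB can miss it.

The time course also separates killing from slower replication, which alone could give sixfold in RAW cells. If counts fall below baseline and the controls are clean, try bafilomycin, remembering that it also prevents weak bases from accumulating.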